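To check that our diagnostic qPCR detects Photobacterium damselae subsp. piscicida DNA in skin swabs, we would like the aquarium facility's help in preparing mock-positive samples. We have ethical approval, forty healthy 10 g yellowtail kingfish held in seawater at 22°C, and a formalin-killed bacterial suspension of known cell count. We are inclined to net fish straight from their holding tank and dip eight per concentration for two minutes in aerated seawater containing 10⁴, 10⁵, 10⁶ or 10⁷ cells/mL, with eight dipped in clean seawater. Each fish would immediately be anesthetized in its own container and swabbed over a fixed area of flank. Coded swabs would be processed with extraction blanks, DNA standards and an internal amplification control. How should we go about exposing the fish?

Killed bacteria cannot colonize or multiply, so what reaches each swab will be whatever clings to the mucus or remains in the surface water. That might seem to call for a longer exposure, but you only need bacterial DNA in a realistic skin sample. Two minutes is ample to wet the flank, and immediate sampling leaves little time for mucus shedding.

There is a risk that too few cells will be collected. If a swab picks up, say, ten microlitres of bath liquid, your series supplies roughly a hundred to a hundred thousand cells. Rinsing in the anesthetic and testing only part of the extract will reduce that, but even a hundredfold loss leaves about a thousand at the top concentration. The lowest group may be patchy, which is useful in showing where detection fades. Formalin can reduce amplifiable DNA through crosslinking, but short qPCR targets tolerate this reasonably well, and the error would make your check conservative.

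Carryover could produce misleading positives, since dead cells are readily detected. However, the fish come straight from their holding tank and are anesthetized separately, so there is no shared anesthetic bath to pass cells between groups. The clean seawater fish would reveal background or handling contamination, and extraction blanks cover the laboratory. Inhibition by salt or mucus would show in your internal control.

Netting stress could matter if you were measuring immunity or susceptibility, but passive coating depends on neither. A net may remove some mucus, though all groups get the same handling, as would fish sampled for diagnosis. A brief dip in aerated seawater should be well tolerated at this size.

I am fairly confident that this will give you the mock positives you need. Expose the fish just as you propose, with the two-minute dip followed by individual anesthesia and immediate swabbing.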